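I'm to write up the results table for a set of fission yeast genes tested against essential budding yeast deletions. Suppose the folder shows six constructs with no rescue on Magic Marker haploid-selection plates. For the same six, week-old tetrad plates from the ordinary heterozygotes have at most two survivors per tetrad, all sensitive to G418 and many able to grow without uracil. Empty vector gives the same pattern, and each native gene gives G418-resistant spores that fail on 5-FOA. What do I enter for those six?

I would hesitate if these calls rested on Magic Marker plating alone, which in some labs misses about a third of true rescues. But the tetrads from ordinary heterozygotes are already here, and they are what recovers such misses. Both controls behave. Growth without uracil shows that plenty of wild-type spores inherited each construct, yet no deletion spore survives, even as a small colony after a week. The straightforward reading is right, and I need no further experiment. I'll enter all six as failing to complement in budding yeast under these conditions.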